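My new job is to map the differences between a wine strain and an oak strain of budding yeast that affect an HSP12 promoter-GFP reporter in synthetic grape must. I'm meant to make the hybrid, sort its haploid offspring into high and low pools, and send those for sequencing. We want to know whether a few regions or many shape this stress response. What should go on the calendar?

"Few or many" is a counting question, and I can't safely count loci from the peaks of a single cross. Neighboring alleles are passed on together, so each peak reports a whole segment's net effect. For TDH3 promoter-YFP in yeast grown in YPD, going from one meiosis to three brings out considerably more loci. Sorting two more times boosts the signal but doesn't catch up. With my promoter, medium and parents, three is a sensible opening choice rather than a promised gain. Labs also get differing results, so I'll build in a comparison.

The crossing comes first. I'll leave the hybrid on potassium acetate until sporulation reaches 50% or better, then give it an hour in 200 µL of 0.3 mg/mL 100T zymolyase. After a wash, two minutes of vortexing in water will stick the spores to the tube. I'll rinse gently and free them with 10 seconds of sonication in 0.02% Triton-X. Some get kept as the one-meiosis reference. The others mate overnight on YPD and go around again until they've had three meioses, with no selection on GFP.

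Next comes sorting, done the same way for both populations. I need over a million haploids of a single mating type, grown in the must. I'll keep the middle 80% by size and collect 100,000 cells from the top 5% and 100,000 from the bottom 5% of size-corrected GFP. A random sort will let me estimate the false discovery rate. Given spare days, I'll regrow for 20 hours and sort high from high and low from low, then do that once more.

Finally, I'll sequence and call peaks from the allele-frequency differences. I'm looking for clearly more after three meioses at the same false discovery rate, in which case the cycles stay in our protocol. Otherwise that time goes to replicates. Onto the calendar go three sporulations, two intermatings and then one side-by-side sort.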